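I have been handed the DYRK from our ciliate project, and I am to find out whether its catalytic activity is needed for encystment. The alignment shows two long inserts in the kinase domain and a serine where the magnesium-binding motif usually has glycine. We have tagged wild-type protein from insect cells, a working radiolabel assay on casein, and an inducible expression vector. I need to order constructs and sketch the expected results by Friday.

Normally I would change the β3 lysine to alanine and pencil in 1% activity. With a core this unusual, that could be wrong more than tenfold, because the mutant might keep about half. Evidence on how often this happens is thin, so I will allow for anything from background to half or more, and measure it.

That means ordering several candidates now: the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant, substitutions at any odd loop residues, and a catalytic-aspartate mutant. I will try serine to glycine too, since restoring consensus can damage such an enzyme.

After finding the linear range, I will assay equal amounts together with a mock purification, using one unsaturated exposure and enough replicates to resolve twofold differences. Percentage activity is 100 × (mutant − mock) / (wild type − mock). A well-behaved protein near background becomes my control.

I cannot let the cells choose for me. A half-active mutant could block encystment strongly while an inactive one does nothing. I will tabulate activity and phenotype beside transgene RNA, total RNA and protein.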